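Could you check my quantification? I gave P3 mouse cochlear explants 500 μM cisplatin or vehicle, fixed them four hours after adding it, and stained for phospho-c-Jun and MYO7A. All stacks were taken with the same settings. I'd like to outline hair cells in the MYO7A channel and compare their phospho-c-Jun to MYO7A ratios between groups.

Your ratio is suitable. MYO7A fades in intact hair cells after about a day of high-dose cisplatin, probably through reduced protein synthesis, but you fixed at four hours, when it is still stable even at somewhat higher doses. Draw the MYO7A outlines as planned in matching cochlear regions, subtract background from both channels, and divide phospho-c-Jun by MYO7A for each cell. Average within each explant and compare the groups using those averages. Report the MYO7A values too, as you would for any denominator.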